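A mouse geneticist would naturally assume that an insertion causing severe defects has abolished its gene's function. Yet such a gene trap can leave one retinal cell type normal when outright deletion does not, probably because a little function suffices there.

A microscopist might similarly trust an uninduced promoter. In stationary Haloferax cultures, however, leakage can give as many cells fluorescent spots as induction does, probably because spots need little self-assembling protein. Both readouts respond fully to something supposedly absent.

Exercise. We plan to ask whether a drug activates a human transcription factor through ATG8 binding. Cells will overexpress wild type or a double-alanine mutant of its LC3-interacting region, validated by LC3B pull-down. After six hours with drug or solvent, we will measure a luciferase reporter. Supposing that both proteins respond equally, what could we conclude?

Solution. The design equates a slight modification with total loss, although a remnant might support a full response. The alanines correspond to the trap or idle promoter, and luciferase to the normal retinal cells or spots. We could wrongly exclude the drug's true route, so we may conclude only that those two side chains are dispensable.

A double-alanine mutant can lose LC3B binding yet keep most other ATG8 partners and normal activity. Flanking contacts may explain this, though evidence comes from one protein. Make a roughly ten-residue deletion of the core and C-terminal flank as well, outside folded domains. Test both mutants against all six ATG8 paralogs before calling either binding-deficient, confirm abundance and DNA binding, and repeat the treatment with both.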